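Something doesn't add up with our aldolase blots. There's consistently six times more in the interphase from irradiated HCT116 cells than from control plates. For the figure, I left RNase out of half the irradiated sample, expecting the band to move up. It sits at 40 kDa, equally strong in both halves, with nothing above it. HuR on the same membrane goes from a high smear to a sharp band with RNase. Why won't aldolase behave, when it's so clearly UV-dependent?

My best bet is that you're seeing free aldolase carried along in the interphase. Crosslinked RNA would shift it or keep it out of the gel, so RNase should strengthen the 40 kDa band. HuR shows that your crosslinking and digestion work.

Three things could explain the UV dependence, likeliest first:

- Crosslinked complexes bring free protein into the interphase with them. Control plates lack those complexes and underestimate background, so even a consistent sixfold enrichment doesn't show binding.
- UV damages or aggregates some aldolase, changing its partitioning. Use the lowest dose that recovers HuR well.
- Aldolase crosslinks to a nucleotide or RNA fragment too small to shift it, which a western can't resolve.

Try a cleaner extraction first, since excess free protein can mask a shift. Halving the input per mL of TRIzol and adding two separations should reduce carryover but won't eliminate it. Methanol also brings down free protein, so instead resuspend the interphase in TRIzol, emulsify with chloroform and precipitate by gently mixing in lithium chloride in isopropanol. Repeat the blot with and without RNase, adding β-tubulin as a negative control. If aldolase falls while HuR holds, it was carryover. If RNase now strengthens its band, some is bound. Include an input dilution series, since sixfold over almost nothing can still be a trace.

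To measure the bound share, mix SILAC-labeled irradiated and control cells equally before extraction, so free aldolase comes through at 1:1.

If it remains ambiguous, immunoprecipitate aldolase under stringent conditions and end-label with T4 PNK, looking for a UV-dependent smear that collapses with increasing RNase. A small crosslinked fraction could escape your blot, but for now, describe aldolase only as a UV-enriched candidate.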